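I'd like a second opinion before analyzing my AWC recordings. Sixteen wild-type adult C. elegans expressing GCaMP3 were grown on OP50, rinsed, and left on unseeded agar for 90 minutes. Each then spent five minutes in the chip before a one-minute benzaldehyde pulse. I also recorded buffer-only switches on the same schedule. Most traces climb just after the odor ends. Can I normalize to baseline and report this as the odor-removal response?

Yes, normalize to baseline and report the rise in the usual way. The thing that can derail this measurement is taking wild-type adults directly from their lawn, since fed animals may show no detectable AWC response when a one-minute pulse ends. Yours had all been away from bacteria for 95 minutes at stimulation, so that concern does not apply.

Subtract the background, average the fluorescence over a fixed baseline window to obtain F₀, and calculate ΔF/F₀ = (F − F₀)/F₀. Align the traces to odor removal and take each animal's peak within the same window. Plot all sixteen peaks beside the mean trace, including animals that barely responded.

Process the buffer-only switches identically. They show how large a peak you get from noise, valve movement and spontaneous activity, and your odor peaks should exceed that.

State the 95 minutes in your methods. Labs disagree on how strongly feeding suppresses this response, so check a group straight from food if you ever want to extend the claim to fed worms. Your present analysis can go ahead.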